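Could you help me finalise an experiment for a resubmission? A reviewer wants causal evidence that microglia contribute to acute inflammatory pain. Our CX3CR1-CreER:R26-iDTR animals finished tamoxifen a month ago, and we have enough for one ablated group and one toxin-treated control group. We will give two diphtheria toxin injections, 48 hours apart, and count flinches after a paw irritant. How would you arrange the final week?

Most people would test straight after the toxin, but that probably mixes two effects. Even a month after tamoxifen, the toxin also kills pain-promoting macrophages in the dorsal root ganglia. Give the irritant and count flinches three days after your second injection, once those macrophages have repopulated and while spinal microglia remain depleted. That interval has little independent confirmation, and flinching cannot identify the missing cells, even if only the late response falls. Stain cord, ganglia and paw skin from these same animals, and claim selectivity only if the cord alone is depleted.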